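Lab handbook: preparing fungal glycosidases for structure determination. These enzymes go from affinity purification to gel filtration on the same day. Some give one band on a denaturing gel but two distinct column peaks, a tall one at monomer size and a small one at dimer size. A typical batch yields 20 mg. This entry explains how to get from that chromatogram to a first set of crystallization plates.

A quick reading would write off the dimer as too scarce, although it may become the main species after several cold days and be the only one that crystallizes.

1. Set aside a third to a half of the batch at 4 °C. Keep it at several mg/mL, because dilution discourages dimer formation.
2. Separate the rest and plate each peak immediately, leaving out the mixed fractions between them.
3. Inject equal samples of the stored portion daily for three days or more, since one night can miss much of the change. Divide dimer area by the sum of both areas.
4. Fractionate when this value plateaus, to collect the most dimer. Give up waiting if it never changes or the enzyme deteriorates.
5. Concentrate and screen both forms straight away under matching conditions, because abundance does not predict success. Flash-freeze leftovers.
6. Recheck each pool after one and three days. If each regenerates the other, always plate freshly separated or promptly frozen protein, since refrigerated pools become mixtures and may stop crystallizing.

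This practice rests on one protein, so measure the timing for each enzyme.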